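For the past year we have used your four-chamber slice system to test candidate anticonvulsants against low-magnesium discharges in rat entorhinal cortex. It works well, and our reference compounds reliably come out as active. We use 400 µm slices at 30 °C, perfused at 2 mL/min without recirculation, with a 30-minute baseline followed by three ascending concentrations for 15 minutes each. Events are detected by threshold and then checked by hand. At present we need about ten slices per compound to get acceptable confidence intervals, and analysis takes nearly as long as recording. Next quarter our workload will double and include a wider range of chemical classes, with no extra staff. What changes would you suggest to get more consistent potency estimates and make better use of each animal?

I would first check that each concentration reaches equilibrium. Fifteen minutes may suit your reference compounds, but lipophilic ones can take 30 to 60 minutes in a 400 µm slice, making them look weaker and more variable.

1. Pilot each new class at one concentration for an hour, then set exposures from the time to plateau. For slow compounds, use one or two concentrations per slice.
2. Measure concentrations in the chamber outflow. If compound is being lost, check solubility and use glass reservoirs and short PTFE lines. Keep DMSO constant, ideally at 0.1% or less.
3. Rotate a time-matched vehicle control among the chambers. Low-magnesium activity can progress to late, drug-resistant discharges, so establish your usable window before lengthening runs.
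4. Fix baseline acceptance criteria, such as event rate stable within 20%, and normalize each slice to itself.
5. Spread each compound across animals, testing several compounds per rat and balancing dorsoventral level. Fit all concentrations together, with slice nested within animal.
6. Validate automatic detection against your hand-scored archive, then review only flagged events and a blinded 10% sample. Time spent discharging is a useful endpoint because it depends less on how events are split.

Start with your existing recordings. If inhibition is still growing at the end of each step, prioritize longer exposures. If it has plateaued, keep your timing for those classes.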